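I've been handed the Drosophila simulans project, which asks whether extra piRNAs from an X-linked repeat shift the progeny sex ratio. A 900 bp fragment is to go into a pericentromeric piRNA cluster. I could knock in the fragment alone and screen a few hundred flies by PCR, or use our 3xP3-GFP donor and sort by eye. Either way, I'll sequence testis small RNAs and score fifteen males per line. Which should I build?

The two routes leave different things in the genome. The quick one installs a strong, euchromatic kind of promoter in a region that normally works as heterochromatin. That might change how the region's transcripts are produced or where they are sent, and counting molecules wouldn't tell me whether they still function.

So with GFP in place I could see extra repeat reads, find the usual proportion of daughters, and abandon a correct idea. Scoring more males would only make me surer of it. In melanogaster, a marker left in a cluster can hide an insert's effect even while its small RNAs are overexpressed. That rests on a single construct, with the mechanism untested, so for simulans it's a suspicion. Comparing the same insertion with and without GFP would test it.

I'll take the PCR route. If screening proves impractical, I'll put loxP sites around GFP, remove it with Cre, breed Cre away, and verify the remaining insert before believing any null.

I also want to raise these RNAs from the native repeat as independent support. Kipferl loss is a candidate, but I'll count it only once replicate libraries show the small RNAs rising in testes of the very genotype I score.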